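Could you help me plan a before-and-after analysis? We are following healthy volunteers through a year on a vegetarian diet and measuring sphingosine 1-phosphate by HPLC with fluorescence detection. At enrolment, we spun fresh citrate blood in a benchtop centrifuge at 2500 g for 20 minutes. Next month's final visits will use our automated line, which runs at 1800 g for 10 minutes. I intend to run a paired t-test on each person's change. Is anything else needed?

Yes, because your test would attribute any processing difference to the diet. You might expect the gentler line to read higher by leaving platelets behind. However, it may remove most of them, while your enrolment spin may have raised S1P slightly, possibly by compressing erythrocytes. You could therefore see a false decline, whichever detector you use.

Keep the enrolment protocol for the final visits if you can. Otherwise, do the following.

First, process fresh blood both ways and count platelets. Identical settings clear platelets differently in different labs, and nobody knows why. Expect the line to read somewhat lower only if both plasmas prove platelet-poor. If it leaves many, re-spin the separated plasma at 15,000 g for 10 minutes before freezing.

Next, measure S1P in split draws using your finalized procedures. This check matters because the rise has not appeared consistently across labs. Calculate exp(mean(ln(automated/benchtop))) and its confidence interval.

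Finally, multiply enrolment values by that factor, keeping citrate corrections consistent, and run your paired test. Repeat it at both confidence limits to see whether your conclusion survives.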